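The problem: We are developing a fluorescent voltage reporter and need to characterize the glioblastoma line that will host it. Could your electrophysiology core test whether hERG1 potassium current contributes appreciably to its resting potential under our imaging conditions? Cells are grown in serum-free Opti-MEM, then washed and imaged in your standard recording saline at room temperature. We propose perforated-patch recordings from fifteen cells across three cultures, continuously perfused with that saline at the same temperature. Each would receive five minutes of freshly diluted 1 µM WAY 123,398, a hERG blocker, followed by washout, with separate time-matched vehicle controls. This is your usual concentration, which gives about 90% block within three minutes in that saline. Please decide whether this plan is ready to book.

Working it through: What I need to know is whether blocking hERG1 moves the resting potential in the conditions used for imaging. A false negative seems the likeliest way to be misled, so I will start with whether the drug reaches the channel. Protein in culture medium can bind a blocker and lower its free concentration. But these cells are grown without serum, washed and perfused with the very saline in which 1 µM gives about 90% block within three minutes. Five minutes of fresh drug should be enough.

Could the channel's state defeat the block? I know that blockers of this class generally need hERG to open, so inhibition might develop more slowly at rest than during voltage pulses. However, any channels supporting the resting potential must be opening there, and glioma lines often rest at fairly depolarized voltages. Slow block would probably show up as a depolarization still developing at five minutes. That does not justify another protocol.

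Next I wonder whether recording would change the thing being measured. Whole-cell dialysis could run down the current, but perforated patch largely avoids that. Seal leak and drift can matter in cells with high resistance, yet each cell supplies its own baseline, and the time-matched vehicle recordings will reveal drift. Those controls also keep the result interpretable if washout is incomplete.

Would the answer apply to the reporter experiments? Gating of hERG depends strongly on temperature, and its conductance depends on external potassium, so I would hesitate to extrapolate to the incubator. They are only asking about imaging, though, and both saline and temperature match. Fifteen cells across three cultures is a reasonable sample for finding a consistent shift of several millivolts, which is the scale they would care about.

None of these objections holds up well enough to change the design, and I am fairly confident it will answer their question. Depolarization beyond vehicle would support a hERG1 contribution, while a tight result around zero would argue against an appreciable one. I will book it as proposed.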